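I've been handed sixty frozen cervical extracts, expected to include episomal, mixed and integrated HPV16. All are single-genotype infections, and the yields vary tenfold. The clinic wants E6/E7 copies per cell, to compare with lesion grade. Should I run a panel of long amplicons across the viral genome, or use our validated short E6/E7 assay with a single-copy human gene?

Uneven yield is the obvious worry, but the human gene corrects for input.

What gives me pause is reading several forms of a target through one little window. That fails when the feature of interest can lie outside it. If I were classifying integration, a short E2 product would miss breaks elsewhere, and I'd need 1–2 kb tiles from E1 through L1.

But I'm counting E6/E7 itself. Integration usually retains that region, and it amplifies equally from a circle or a chromosome. A break in L2 doesn't change the number I've been asked for.

I'll use the short assay, running the viral and human targets against their own standard curves. Copies per cell will be twice the E6/E7 count divided by the human count, and I'll compare those values across lesion grades.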